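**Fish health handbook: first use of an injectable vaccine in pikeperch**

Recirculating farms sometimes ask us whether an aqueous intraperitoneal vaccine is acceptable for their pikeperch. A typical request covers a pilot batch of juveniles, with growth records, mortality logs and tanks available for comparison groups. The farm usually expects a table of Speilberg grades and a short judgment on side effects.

1. Arrange buffer-injected and uninjected controls, sampled alongside vaccinates early and late. Injection alone can produce pigment, and some reactions are temporary.
2. Note abdominal distension before dissection, and distinguish free fluid from vaccine residue afterward. Lesion scores miss fluid, and its weight can pass for growth.
3. **Grade pigmentation independently of adhesions**, assigning each 0 (none), 1 (single), 2 (moderate) or 3 (extensive), alongside Speilberg. Include the fat below the injection point. Speilberg admits pigment only in its top two grades, so a pigmented fish with freely separating organs scores low.
4. Fix the injection site with fat, spleen, heart, liver and anterior kidney regardless of appearance, since gross scoring cannot reveal microscopic damage. Hematoxylin and eosin shows inflammation and necrosis, while martius scarlet blue shows fibrin in red. Compare its location and frequency with controls before blaming vaccination.
5. List each finding as affected/examined by group and date, so that one reassuring score cannot conceal another problem.

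These precautions rest on limited rainbow trout evidence. Use the control comparisons to learn whether pikeperch respond similarly.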